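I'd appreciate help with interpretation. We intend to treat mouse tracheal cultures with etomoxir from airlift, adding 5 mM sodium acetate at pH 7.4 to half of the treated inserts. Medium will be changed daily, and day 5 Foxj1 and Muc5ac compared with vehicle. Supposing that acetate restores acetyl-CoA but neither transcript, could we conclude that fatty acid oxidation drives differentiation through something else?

You would be treating proof of delivery as proof of a fair test. A substance can arrive, correct a deficiency, and still obstruct the outcome through another action.

Acetate may be such a substance. Like citrate, it can block differentiation in these cultures at your dose and pH, possibly because acetyl-CoA and its product malonyl-CoA restrain fatty acid oxidation. Your result could therefore send you after another mechanism even if shortage matters. This may not hold in every lab, as results are mixed.

Give acetate alone to parallel inserts in at least three independent cultures, with sodium matched, and look at those transcripts before extracting metabolites. On the log scale, the best fractional rescue to expect is about (acetate alone − etomoxir)/(vehicle − etomoxir). If that is near zero, draw no conclusion and try less acetate.

Then create the shortage directly by inhibiting SLC25A1 or ATP citrate lyase, scoring cilia around day 10. Fewer cilia in healthy cultures would fit a cytosolic shortage. Normal numbers count against it only with confirmed depletion, and after trying knockdown or BMS-303141.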